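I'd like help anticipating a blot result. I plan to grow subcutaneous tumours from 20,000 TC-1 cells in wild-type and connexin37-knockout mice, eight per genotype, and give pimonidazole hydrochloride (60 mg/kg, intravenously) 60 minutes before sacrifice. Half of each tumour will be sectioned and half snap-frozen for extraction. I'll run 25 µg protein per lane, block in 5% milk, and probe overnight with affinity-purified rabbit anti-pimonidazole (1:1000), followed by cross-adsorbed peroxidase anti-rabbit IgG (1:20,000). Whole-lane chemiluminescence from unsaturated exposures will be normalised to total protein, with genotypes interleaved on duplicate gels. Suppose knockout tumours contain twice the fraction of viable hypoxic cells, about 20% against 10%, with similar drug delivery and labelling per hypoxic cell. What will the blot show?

Pimonidazole is reduced in viable cells at oxygen tensions below roughly 10 mmHg and then binds covalently to thiols on many proteins. The antibody therefore detects a smear with multiple bands, whose summed intensity tracks the adducts per microgram of protein.

Binding to native tumour proteins would add signal to both genotypes and compress the ratio, but it would have to rival the specific signal to obscure much of the difference. That is unlikely with an affinity-purified antibody against a foreign hapten, a dilute secondary cross-adsorbed to limit binding to endogenous immunoglobulin, and a tenth or more of the cells labelled at a standard dose. For illustration, background equal to 10% of the wild-type adduct signal would only lower a twofold ratio to about 1.9.

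You should see a similar banding pattern in both genotypes, with knockout lanes averaging roughly twice the normalised whole-lane signal. Individual tumours will vary and may overlap, but the group difference will reflect the larger hypoxic fraction in the knockouts.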